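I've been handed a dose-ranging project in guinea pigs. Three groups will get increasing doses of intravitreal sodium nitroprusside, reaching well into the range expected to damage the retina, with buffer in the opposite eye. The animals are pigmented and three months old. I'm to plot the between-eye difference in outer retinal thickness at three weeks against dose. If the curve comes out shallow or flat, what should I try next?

Each point would have its own zero, taken from an animal that received that dose. If a treatment's effects extend beyond its target, such a zero can slide as the dose rises, and a growing response looks like a plateau.

My zero is the buffer eye. Were it to thin at the higher doses, I could decide that guinea pigs are resistant, and keep escalating while both retinas deteriorated.

I know that in ground squirrels, damaging doses of nitroprusside can harm the opposite, vehicle-injected eye. That finding is thinly supported and its mechanism is unknown, so for guinea pigs it's only something to check. Still, I'd check it before adding a higher dose. Leaving the second eye uninjected wouldn't settle anything, since that isn't known to spare it.

I'd repeat all three doses in new animals, alongside littermates randomized to buffer in both eyes. Every eye would get volume scans before injection and weekly afterwards, and I'd score its loss as 1 − follow-up thickness/baseline thickness once any early distortion had cleared. If injury crosses over, fellow eyes should show more thinning or more lesions, on masked grading, than the buffer-only animals. Whichever way that comes out, I'd rebuild the curve from treated-eye loss minus control-animal loss, and plot the fellow eyes as a second curve.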